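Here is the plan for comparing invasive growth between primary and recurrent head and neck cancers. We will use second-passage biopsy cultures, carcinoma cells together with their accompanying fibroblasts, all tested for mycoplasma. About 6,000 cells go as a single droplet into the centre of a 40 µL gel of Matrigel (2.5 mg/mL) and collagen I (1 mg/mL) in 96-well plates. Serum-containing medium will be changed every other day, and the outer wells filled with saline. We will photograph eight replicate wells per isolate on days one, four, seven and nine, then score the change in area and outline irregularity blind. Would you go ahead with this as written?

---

The aim is carcinoma invasion, but the photographs will record the outline of a mixed population in a deformable gel. I need to decide whether that outline moves mainly because tumour cells invade.

Mycoplasma, evaporation and scoring bias are already addressed. Proliferation will add area, although irregularity helps distinguish it from invasion. The fibroblasts concern me more. At second passage their share can differ greatly between biopsies, and recurrent tumours may come from irradiated, fibrotic tissue with differently activated stroma.

Fibroblasts pull on collagen, and a 40 µL gel with only 1 mg/mL collagen and dilute Matrigel offers little resistance. Serum promotes that contraction, and nine days gives ample time for the droplet to compact or the gel to pull away from the well. An invasive culture could then shrink in the photographs, with puckering scored as irregularity. Fibroblasts migrating outward could produce the opposite error, a spiky, expanding border containing few carcinoma cells. Eight replicates would reproduce either artefact faithfully, and blinding would not reveal it.

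I would not go ahead as written. I think there is a substantial risk that fibroblast behaviour will dominate the comparison, although I cannot say how many isolates would be affected. I would first deplete the fibroblasts by differential trypsinisation or epithelial sorting and seed equal numbers of carcinoma cells, accepting that this measures their own invasive capacity without matched stroma. I would then run a few isolates from each group for the full nine days, confirming that the gels stay anchored and the advancing cells are cytokeratin positive, before starting the main comparison.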